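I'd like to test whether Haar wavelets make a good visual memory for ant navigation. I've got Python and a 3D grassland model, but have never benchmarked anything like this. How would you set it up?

I'd start with heading recovery, asking whether Haar coefficients beat pixels for the same storage.

1. Render greyscale panoramas about 1 cm above the ground at 768 by 192 pixels, covering 360° by 90°. Also test copies downsampled by 2, 4 and 8, since a wavelet advantage can vanish as fine, distant detail blurs. Store views every 10 cm along 20 routes of roughly 10 m.
2. Render test views at sideways offsets of 0, 10, 25, 50 and 100 cm, with random headings.
3. Encode them with PyWavelets, using wavedec2 with "haar" and three levels. Start with the magnitudes of the finest vertical details, then try keeping the largest 1, 5, 10 and 25% of coefficients.
4. Rotate each test image one column at a time and choose the best match across stored views. Rotate before transforming, because Haar coefficients aren't shift invariant.
5. Compare against full pixels, downsampled pixels and edges, counting coefficient positions in the storage cost. Run pixels both raw and with the sky zeroed in all views using a renderer mask, checking that this reduces skyline contrast. Bright sky handicaps raw pixels, while Haar details discard uniform sky automatically, so credit Haar only if it beats both.
6. Plot median heading error and the fraction beyond 45° against offset. Tune on five routes, test on the rest and bootstrap by route.

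As a bug check, keeping every signed coefficient should reproduce the pixel result under squared error, since the transform is orthonormal. Any advantage must come from selecting, rectifying, weighting or quantising coefficients.

If results jump with tiny shifts, try the stationary transform, swt2. If Haar looks promising, let an agent steer in 10 cm steps and count completed routes, then vary lighting and grass density.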